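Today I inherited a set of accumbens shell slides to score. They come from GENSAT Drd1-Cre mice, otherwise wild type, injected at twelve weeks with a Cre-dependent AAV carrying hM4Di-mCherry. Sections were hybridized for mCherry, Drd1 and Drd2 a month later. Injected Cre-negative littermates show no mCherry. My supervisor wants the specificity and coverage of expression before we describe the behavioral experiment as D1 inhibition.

I should score ordinary colocalization, reporting the share of mCherry cells that express Drd1 or Drd2 and the share of Drd1 cells labeled at the injection site. This driver would worry me with an inherited floxed gene, where most shell D2 neurons can lose the transcript too, possibly through Cre activity during development. Here the only loxP-type sites arrived in a virus at twelve weeks, so earlier Cre had nothing to recombine. There is also no deleted gene to calibrate against a null. The usual counts answer the question.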